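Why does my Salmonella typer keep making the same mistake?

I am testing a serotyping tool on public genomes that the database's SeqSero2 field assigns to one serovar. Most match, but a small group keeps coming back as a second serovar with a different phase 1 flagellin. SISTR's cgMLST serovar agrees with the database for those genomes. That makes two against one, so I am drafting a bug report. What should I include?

Database serovars come from another pipeline's run, and cgMLST labels come from the nearest reference. The first may not reproduce, and the second can overlook a flagellin difference, so both votes could be wrong.

Before filing, run SeqSero2 yourself on the whole set. Build a fliC tree containing the disputed genomes, undisputed ones and confirmed references for both serovars. Then cluster the actual cgMLST allele profiles, and separately gene content. If your calls, the tree and the clusters support the second serovar, relabel the group and rescore. Most of your tool's supposed mistakes may disappear.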